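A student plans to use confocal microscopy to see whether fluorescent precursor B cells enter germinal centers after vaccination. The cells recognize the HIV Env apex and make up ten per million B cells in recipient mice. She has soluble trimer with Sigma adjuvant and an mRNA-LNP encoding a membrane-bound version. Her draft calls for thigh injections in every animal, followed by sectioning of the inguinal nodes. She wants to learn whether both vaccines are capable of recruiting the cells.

Question 1. If the protein sections showed germinal centers without donor cells, could she call the protein inactive?

No. Soluble apex trimer in this adjuvant can leave rare precursors almost untouched when injected into muscle, yet prime them when the same amount is given intraperitoneally. A uniform route can therefore create a false negative, whether cells are counted by microscope or cytometer. Cutting more sections will not repair it. Host germinal centers also do not demonstrate that the apex survived delivery. The epitope needs an assembled trimer, although structural loss in muscle remains only a hypothesis.

Question 2. How should she run the experiment?

Her main protein group should be injected intraperitoneally, with spleens taken for imaging. She should confirm precursor frequency in the spleens of spare recipients and immunize 24 hours after transfer. Each mouse receives 10 μg of trimer in 100 μL of PBS, mixed for at least 25 minutes with 100 μL of adjuvant. The 200 μL goes into the lower right abdomen through a 26–27G needle at roughly 30°. The mRNA mice receive 10 μg in 100 μL total in the thighs, subject to approved limits, and thigh-injected protein becomes an additional route control. Both thigh groups supply inguinal nodes.

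She can look for early protein priming on day 8, compare groups on day 13, and assess persistence on day 42. She should calculate 100 × donor germinal center B cells ÷ all germinal center B cells, reserving some tissue for staining with antigen and epitope-knockout probes.

Question 3. What can she conclude afterward?

Specific donor cells in splenic germinal centers show that the protein can prime. A negative needs support from epitope-specific serum IgG testing and an intraperitoneal positive control at about 100 precursors per million. Differences from mRNA describe complete regimens. Because the route effect is known from just one formulation in mice, she should compare her own two protein groups and avoid extrapolating to primates.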